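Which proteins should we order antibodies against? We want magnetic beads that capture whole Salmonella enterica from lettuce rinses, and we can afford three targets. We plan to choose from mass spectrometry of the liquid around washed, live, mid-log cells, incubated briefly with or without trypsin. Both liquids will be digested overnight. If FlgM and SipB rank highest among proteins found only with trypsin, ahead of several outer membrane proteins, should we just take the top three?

**Best answer:** No. A capture antibody needs a target that is attached to the cell and reachable, and your ranking does not establish either. Brief trypsin treatment of live Salmonella enterica yields secreted FlgM, and Sip proteins in some strains, while the digested untreated control shows no detectable trace of them. Nothing in those two lists tells you whether they were ever on the surface, so you could spend two of your three orders on proteins that capture no cells.

Before ranking, label each hit as secreted, surface-anchored or cytoplasmic. Ribosomal proteins and elongation factor Tu warn of lysis. Next, put the known secreted proteins side by side. Similar recovery in both liquids lets you use the control normally for those proteins. Absence from both is uninformative until you know that the strain secretes them. Trypsin-only recovery means that subtraction cannot settle location.

Record FlgM and SipB as proteins the strain makes, with protease-dependent recovery. Shortlist the outer membrane proteins, confirm exposure by an independent method such as labelling intact cells with a membrane-impermeant reagent, and order against those that pass.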